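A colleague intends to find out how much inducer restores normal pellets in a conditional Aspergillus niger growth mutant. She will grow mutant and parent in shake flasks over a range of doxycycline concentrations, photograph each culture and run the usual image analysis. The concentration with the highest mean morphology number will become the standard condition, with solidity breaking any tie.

The cultures are suitable, but the selection rule should change. An A. niger mutant of this type is known to form larger, rounder pellets at higher doses in flasks while its morphology number stays level, because solidity declines as aspect ratio improves. For that strain, her first criterion would miss the partial recovery and her tiebreaker would favour the least recovered cultures.

She should plot diameter, area, aspect ratio and solidity in separate panels beside the score, each against the parent at the matching concentration. A sensible first ranking uses closeness to the parent in diameter, aspect ratio and the pelleted fraction of fungal area.

If solidity and aspect ratio decline together, she should examine roughly 20 correctly outlined pellets per strain and concentration, blind to their labels, and remeasure solidity after one uniform digital trim that spares the cores. This is a practical aid of untested reliability. A more parental fringe, with a decline that trimming removes, is treated as outgrowth. A worse fringe or a persistent decline counts against the dose.

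I recommend running the flasks as planned with this ranking substituted.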